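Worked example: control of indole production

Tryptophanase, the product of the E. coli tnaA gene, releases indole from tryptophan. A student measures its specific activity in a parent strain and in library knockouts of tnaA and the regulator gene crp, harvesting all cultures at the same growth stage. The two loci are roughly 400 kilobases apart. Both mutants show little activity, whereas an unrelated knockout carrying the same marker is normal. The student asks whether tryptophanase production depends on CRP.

The straightforward reading is correct: production depends on CRP under these conditions. Mapping a deletion from its primers, and rebuilding it if necessary, matters when a regulator lies so near its target that one replacement could damage both. A single-gene replacement cannot span 400 kilobases, so that explanation is excluded here.

To quantify the effect, divide the activity lost in the crp mutant by the activity lost in the tnaA mutant, each measured against the parent. Provided the strains share the same assay background, this gives the dependent fraction, including both direct and indirect effects.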